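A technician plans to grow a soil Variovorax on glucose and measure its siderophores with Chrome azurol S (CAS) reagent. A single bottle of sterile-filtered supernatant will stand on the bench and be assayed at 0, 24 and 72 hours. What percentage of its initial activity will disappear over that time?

The usual approach uses one medium, and its flaw appears when ranking strains: carbon source can change titers fivefold, with different strains favoring different sources. Rankings therefore need parallel glucose and succinate cultures. Does that dependence reach this calculation?

Let P be the activity present at filtration, which includes every effect of the medium on production. Let f(t) be the fraction remaining in this bottle at time t. With no cells to make more, the titer is C(t) = P × f(t).

To obtain C, dilute supernatant and medium blank equally in water, fivefold for full-phosphate medium. Add reagent, take stable readings at 630 nm, and convert (blank − sample)/blank using desferrioxamine B standards in matching diluted medium. Multiply by the dilution factor. This step assumes a linear response, so stay within the standards' linear range.

Since C(0) = P, the percentage lost is 100 × [1 − C(t)/C(0)] = 100 × [1 − f(t)].

P cancels because the bottle is compared with itself. The technician should proceed with the one glucose culture.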